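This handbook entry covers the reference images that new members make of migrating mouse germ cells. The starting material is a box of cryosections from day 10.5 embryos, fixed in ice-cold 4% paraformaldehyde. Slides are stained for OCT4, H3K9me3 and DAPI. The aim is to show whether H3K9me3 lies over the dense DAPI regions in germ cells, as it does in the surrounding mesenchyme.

Rejecting routinely fixed slides here would discard sound images. Germ cells can falsely appear to lose H3K9me3 around day 11.5, when sections need another 30 minutes of fixation at 37 °C. These embryos are day 10.5, when this mark stains without it.

1. Wash in PBS and block as usual, because neither post-fixation nor heat retrieval is needed.
2. Incubate with both antibodies overnight at 4 °C, so that OCT4 identifies the germ cells being scored.
3. Detect and image with identical settings, so that overlap with DAPI is comparable between cell types.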